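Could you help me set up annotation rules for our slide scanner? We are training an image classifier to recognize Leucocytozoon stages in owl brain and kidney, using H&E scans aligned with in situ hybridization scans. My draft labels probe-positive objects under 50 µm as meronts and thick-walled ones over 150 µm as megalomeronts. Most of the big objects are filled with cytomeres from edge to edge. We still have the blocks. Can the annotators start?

In a tissue section, a vessel packed with ordinary meronts can have the size, thick wall and cytomeres of one megalomeront. The probe labels both, so your classifier could learn the wrong stage and still agree perfectly with your annotators.

Establish what each large object's wall is before labeling it.

1. Cut adjacent 2 µm sections for H&E, hybridization and alpha-smooth muscle actin, then scan and align them.
2. Check that normal vessels stain, and look for actin in or immediately around the object's wall.
3. Have annotators mark any flat to cuboidal lining, erythrocytes inside an intact wall, and branches or capillary connections.
4. Search deeper levels for a central body, the greatly enlarged host nucleus.

Use "intravascular meront cluster" where actin and vascular anatomy agree, since capsule myofibroblasts can also express actin. Reserve "megalomeront" for one enlarged cell with a central body. Mark the rest as undetermined and withhold them from stage training.

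These criteria rest on little material, so have a pathologist check that your labels hold across levels.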